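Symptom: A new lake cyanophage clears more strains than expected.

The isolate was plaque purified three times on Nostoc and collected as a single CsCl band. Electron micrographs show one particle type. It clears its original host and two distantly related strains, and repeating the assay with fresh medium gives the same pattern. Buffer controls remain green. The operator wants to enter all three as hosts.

Action: Credit the clearing to the stock until you have counted its genomes. Two phages of identical appearance can share a band and successive plaques, each potentially contributing hosts. This is documented, but its frequency is unknown.

Sequence the stock's nuclease-protected DNA, assemble all clean reads de novo, and review every viral contig. If deep coverage shows one genome explaining essentially all viral reads, accept one phage. If there are more, test fresh plaques with primers specific to each. Regrow and resequence plaques with one marker, and report inseparable markers as co-occurring phages.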